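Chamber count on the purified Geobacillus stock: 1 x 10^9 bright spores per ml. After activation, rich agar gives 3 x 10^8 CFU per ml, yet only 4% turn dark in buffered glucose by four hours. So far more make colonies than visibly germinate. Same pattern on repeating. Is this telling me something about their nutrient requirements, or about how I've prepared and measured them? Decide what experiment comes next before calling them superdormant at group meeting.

My best bet is preparation, since glucose is generally a good germinant for Geobacillus, though this strain may differ. About 30% form colonies, so most of those capable of growing aren't responding in my assay. That recovery is unremarkable for Geobacillus, and "superdormant" usually means the minority left after a treatment that germinates the rest.

First I'll check the prep record. Ethanol cleanup or heat alone activates these spores, but ethanol followed by 30 minutes at 100°C can nearly abolish the glucose response. Harvesting after only a day or two, or sporulating 5°C away from 55°C, can too.

Next I'll split one activated aliquot into buffer alone, buffered glucose, glucose plus 0.5% casamino acids, and the broth equivalent of my agar, with an unheated set alongside. I'll use about 10^8 spores per ml in prewarmed, capped tubes at the plating temperature, and score 200 spores at 0, 15, 30, 60, 120 and 240 minutes. The early counts matter because outgrowth will soon confuse the broth samples.

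- If only unheated spores respond to glucose, I'll drop the heating. If they had ethanol, I'll confirm the cause in this strain by giving water-washed spores ethanol, heat, ethanol then heat, or neither.
- If broth or amino acids work and glucose fails in both sets, a nutrient requirement becomes likelier. I'll follow up with single amino acids, such as L-alanine and L-valine at 10 mM, with and without glucose.
- If only broth works, ions or pH could also be responsible. I'll check the buffer's pH when hot, especially if it's Tris, and try potassium phosphate at pH 7 to 8.
- If glucose now works after heating, my earlier tubes were probably too cool or too crowded.
- If broth also gives about 4%, germination may just be slow, since plates get much longer. I'll watch spores on a rich agar pad and compare 10, 20 and 30 minutes of activation at 100°C, using spores never exposed to ethanol.

I'll also repeat the chamber count after activation and look for clumps, which lower CFU but can't explain colonies outnumbering dark spores. If scoring is ambiguous, dipicolinic acid release by terbium fluorescence gives an independent check.

For group meeting, I'll say "30% plating efficiency, little response to glucose alone, preparation and requirements under test." Claiming superdormancy would mean recovering the spores still bright after an effective germinant, then showing that they are viable and respond poorly a second time.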